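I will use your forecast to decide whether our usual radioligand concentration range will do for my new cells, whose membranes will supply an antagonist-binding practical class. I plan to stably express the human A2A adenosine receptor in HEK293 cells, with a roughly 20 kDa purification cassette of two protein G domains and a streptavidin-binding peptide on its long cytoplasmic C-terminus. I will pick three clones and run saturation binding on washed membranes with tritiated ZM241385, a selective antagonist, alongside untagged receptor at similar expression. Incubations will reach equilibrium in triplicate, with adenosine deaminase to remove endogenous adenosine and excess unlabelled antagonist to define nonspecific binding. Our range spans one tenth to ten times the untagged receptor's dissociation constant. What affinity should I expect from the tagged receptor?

ZM241385 binds in a pocket formed by the transmembrane helices and extracellular loops, whereas the cassette will hang on the other side of the membrane, at the end of a flexible tail of roughly 120 residues. It has no direct way to obstruct the site, and A2A retains high antagonist affinity even when most of that tail is removed. The untagged receptor's dissociation constant is typically around one to a few nanomolar.

The tag could still act indirectly by hindering coupling to Gs. That would mainly alter agonist binding, however, since ZM241385 does not need the coupled state to bind tightly. The protein G domains are bacterial antibody-binding modules, unrelated to signalling G proteins. Residual adenosine could make binding look weaker through competition, but washing and adenosine deaminase deal with that in both preparations.

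Poor folding or retention inside the cell might reduce the number of working receptors. Misfolded molecules would generally not bind at all, while folded ones in internal membranes should bind normally, so we would see a change in capacity rather than affinity. Clipping of the tag could conceal its effect, but the membranes would then simply behave like untagged ones, which suits the class. Three clones also protect us against one odd integration.

Very high expression could deplete free radioligand and raise the apparent constant. With similar expression in the two preparations, though, the tag adds no depletion beyond that of our usual assay. We also have room for a modest real shift. Occupancy is concentration divided by the sum of concentration and dissociation constant, so our range normally covers 9 to 91 percent. Even with threefold weaker binding, it would cover 3 to 77 percent and still bracket the midpoint.

We should expect essentially the same affinity as the untagged receptor, very probably within twofold, and can go ahead with the usual concentration range.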